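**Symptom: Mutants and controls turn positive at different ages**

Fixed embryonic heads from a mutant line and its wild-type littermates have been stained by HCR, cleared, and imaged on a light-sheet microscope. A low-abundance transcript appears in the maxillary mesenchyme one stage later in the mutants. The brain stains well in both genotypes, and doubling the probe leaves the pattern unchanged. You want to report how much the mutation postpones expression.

**Possible cause:** Mutant expression may begin on time but too faintly to register in an intact fixed head, even after clearing. Neither brain signal nor doubled probe establishes sensitivity in the maxilla.

**Remedy:** Freeze unfixed, morphologically matched heads of both genotypes. Cryosection the whole maxillary region at 12–20 µm, fix on slides, and perform HCR with identical imaging settings. Compare several embryos per stage with no-probe controls, covering the disputed stage and earlier ones. Report later detection only if it persists in these fresh-frozen sections.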